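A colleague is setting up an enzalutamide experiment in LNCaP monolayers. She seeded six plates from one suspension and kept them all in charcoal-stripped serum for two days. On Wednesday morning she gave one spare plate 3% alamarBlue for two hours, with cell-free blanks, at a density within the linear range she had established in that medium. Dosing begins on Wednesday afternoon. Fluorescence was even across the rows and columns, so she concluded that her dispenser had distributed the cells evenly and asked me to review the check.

Her conclusion is sound, and she can dose as planned.

Resazurin fluorescence depends on both the number of cells and the rate at which each reduces the dye. It misleads when the wells being compared differ in that rate. Androgen-deprived prostate monolayers exposed to enzalutamide or abiraterone acetate for 48 hours are such a case, since they can outshine vehicle wells without containing any more DNA.

Her plate was read before any drug was added. Every well held the same cells in the same medium for the same time, so there is no treatment to make reduction per cell differ between them. Stripped serum lowers the signal, but it does so across the whole plate. Even fluorescence can therefore be read as even cell number, with no second assay.

To finish the record, she should follow the usual steps.

1. She should subtract the mean cell-free blank from every well.
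2. She should confirm that the corrected values lie within her established linear range.
3. She should calculate the coefficient of variation as 100 × standard deviation / mean, and compare it with the laboratory's normal acceptance limit.
4. She should divide each row and column mean by the plate mean, and compare edge wells with inner wells, to document the absence of dispensing stripes or edge effects.
5. She should look at the remaining plates under the microscope to confirm that the cells are attached and evenly spread.

This approval covers the seeding check. Friday's comparison of enzalutamide with vehicle is a separate measurement, and its cell numbers should come from DNA content or direct counts. For today's question about the dispenser, the alamarBlue plate is enough.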